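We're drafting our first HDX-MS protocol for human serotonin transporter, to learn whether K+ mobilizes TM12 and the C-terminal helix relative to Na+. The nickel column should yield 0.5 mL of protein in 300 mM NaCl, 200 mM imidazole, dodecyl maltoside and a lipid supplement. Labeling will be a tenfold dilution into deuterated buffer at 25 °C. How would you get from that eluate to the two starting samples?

Your choice determines how much of the old solution comes along. People often reason that any amount is acceptable provided both samples get it. But you are deliberately making two different forms of a protein, and what one form ignores may perturb the other. Subtracting them then leaves the perturbation behind under the wrong name.

Imagine diluting fivefold into each salt. You would have 40 mM imidazole at equilibration and 4 mM at labeling, and your potassium sample would also hold 60 and then 6 mM sodium. Imidazole makes little difference to this transporter in Na+, but in K+ it drives up exchange in several places, including TM10 and the very TM12/C-terminal region you care about. Why is unknown. A short intracellular stretch of TM12 does respond to K+ alone, so you could mistake a local change for a larger, broader one.

Giving both samples the same imidazole therefore won't protect you, and no level is established as safe. Divide the eluate and dialyze each half thoroughly against its own target buffer, or use size exclusion. Either also clears the stray sodium. Maintain the same detergent and lipids throughout, and check that the protein still binds ligand. If you hope to use dilution in future, include two more samples, with imidazole added back in each ion at the calculated concentrations and matched pH, since testing in Na+ alone would falsely reassure you. Ascribe to the ion swap only those TM12 and C-terminal increases that remain without imidazole and exceed your replicate error, preferably at consecutive time points.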